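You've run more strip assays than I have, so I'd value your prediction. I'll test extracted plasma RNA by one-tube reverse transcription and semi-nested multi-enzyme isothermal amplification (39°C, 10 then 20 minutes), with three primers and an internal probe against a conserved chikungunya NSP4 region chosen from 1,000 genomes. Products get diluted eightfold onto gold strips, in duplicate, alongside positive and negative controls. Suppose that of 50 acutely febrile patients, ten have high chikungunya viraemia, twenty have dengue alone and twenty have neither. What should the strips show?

Let's imagine we called some patients wrongly although both controls behaved, and work backwards to what patient samples contain that the controls lack.

The first candidate is other nucleic acid. At 39°C, recombinase-driven priming tolerates some mismatches, so could dengue or human sequences give a line? We would need a product carrying both labels, which normally requires amplification plus recognition by the internal probe. Dengue is a flavivirus and chikungunya an alphavirus, and their polymerase genes are far too different for a few tolerated mismatches to bridge the gap. A close alphavirus such as o'nyong-nyong is more credible, and conservation across 1,000 chikungunya genomes doesn't establish that it is excluded. That merits checking where it circulates, but nothing here suggests it is among our patients.

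Next, could we miss a true case while the positive control works? A variant target or a poor extraction could do that. But we chose a conserved region, extraction removes most inhibitors, and high viraemia should put us orders of magnitude above the detection limit. Ordinary losses won't use up that margin.

Finally, we could carry product into a negative sample while the control tube escapes. The one-tube format avoids transferring amplicon between stages, although we still open tubes for dilution. If we do that away from extraction and setup, carryover should be at most an occasional accident, often revealed by disagreeing duplicates, and it doesn't alter our prediction.

So we expect the ten highly viraemic chikungunya patients to show both test and control lines, and the twenty dengue-only patients and twenty with neither infection to show the control line alone. In duplicate, that is 20 positive and 80 negative patient strips. This would support detection at high viral load and discrimination from dengue, while leaving sensitivity at low viral load unmeasured.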